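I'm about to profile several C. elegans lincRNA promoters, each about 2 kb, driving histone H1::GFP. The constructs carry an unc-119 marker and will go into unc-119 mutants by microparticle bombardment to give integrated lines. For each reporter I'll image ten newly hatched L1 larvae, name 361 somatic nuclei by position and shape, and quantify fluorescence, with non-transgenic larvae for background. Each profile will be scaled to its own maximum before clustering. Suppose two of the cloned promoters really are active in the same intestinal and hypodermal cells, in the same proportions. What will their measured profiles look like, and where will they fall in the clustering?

The main thing that could separate your two reporters is that each line has its own insertion site and copy number. Copy number mostly multiplies the signal in every expressing cell by a common factor, which scaling to the maximum removes. A neighbouring enhancer or local silencing could change the pattern itself, but to break up the pair it would have to add another strong tissue or substantially shift the balance between intestine and hypodermis. Bombardment usually gives low-copy integrants that reproduce promoter patterns well, so I would expect modest differences. A second independent line would settle any surprising pattern.

Gut autofluorescence also deserves a thought, since lincRNA promoters can be weak and scaling magnifies noise in a dim profile. However, it comes mainly from cytoplasmic granules, while histone H1::GFP concentrates your signal in nuclei, and your non-transgenic larvae provide the background estimate. It would only dominate for a reporter barely above that background, which you would see before scaling.

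Naming errors should matter little here. Newly hatched L1 larvae have a stereotyped anatomy, intestinal and hypodermal nuclei are among the easier ones to recognize, and an occasional swap between neighbours of the same tissue would hardly move a 361-value profile.

You should therefore get two closely matching profiles, high in the same intestinal and hypodermal nuclei, in similar proportions, and near background elsewhere. Raw brightness may differ severalfold, but after scaling they should fall next to each other or within the same tight cluster, along with any other reporters sharing that pattern. You can read that as shared activity of the cloned promoter fragments up to hatching, since the stable histone fusion also retains some signal from embryonic expression.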